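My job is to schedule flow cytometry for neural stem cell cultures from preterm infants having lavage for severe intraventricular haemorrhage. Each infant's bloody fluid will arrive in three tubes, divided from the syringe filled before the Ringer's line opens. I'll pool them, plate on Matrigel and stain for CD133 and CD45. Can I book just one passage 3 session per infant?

Leukocytes might seem to need an extra check, but CD45 is already in my panel.

Combining several containers from a washout gives me more pause, because later rinses can be poorer in cells that had gathered in the original fluid. That is probably why lavage gives less than half the CD133-positive fraction of the first draw, and why it should stay out of these cultures. For pooling to hurt in that way, however, at least one tube must contain wash. Mine all come from a single syringe taken before irrigation.

Recombining them simply restores the undiluted first draw, which is the right starting material. I'll pool all three, spin at 370 × g for 10 minutes, grow one culture per infant and book one session at passage 3.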